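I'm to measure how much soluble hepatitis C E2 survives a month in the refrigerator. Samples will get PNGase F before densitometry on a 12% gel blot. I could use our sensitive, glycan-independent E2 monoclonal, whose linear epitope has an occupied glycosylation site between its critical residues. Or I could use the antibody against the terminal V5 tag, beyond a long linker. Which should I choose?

One option reads a region that my own processing rewrites. Detectors matched to the original can return false zeros on a variant. I remember that database searches can miss the *ail* gene in *Yersinia enterocolitica*, probably because it differs too much from their reference.

The monoclonal would be my ill-matched reference, and well-preserved E2 might look gone. PNGase F can destroy recognition across a glycosylation site despite glycan independence, and without altering a critical residue. The asparagine-to-aspartate change may explain it, though the precedent is just one antibody.

I'll quantify with anti-V5 and check recovery by Coomassie, with an enzyme-only lane because both proteins run near 35 kDa. I'll keep the monoclonal for untreated or EndoH-treated samples until I've shown that it binds after PNGase F.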